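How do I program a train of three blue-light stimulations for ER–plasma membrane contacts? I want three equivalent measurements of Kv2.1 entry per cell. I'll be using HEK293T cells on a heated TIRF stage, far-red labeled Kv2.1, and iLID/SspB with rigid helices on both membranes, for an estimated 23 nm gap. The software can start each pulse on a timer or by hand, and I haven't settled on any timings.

Best answer: Your repeats depend on resetting a structure held by many long connectors. Such a structure needn't relax at the rate of its individual switches, or at the rate of a version with shorter connectors. Added reach probably brings more of them into play across a larger patch.

A timer based on iLID's own relaxation, or on the spacer-free tether, could therefore fire while contacts remain. Kv2.1 left in them would make the second and third rounds look like enhanced recruitment.

Long rigid spacers produce contacts that appear faster and spread into large islands, then shrink more slowly and settle further above baseline. Don't count on the lower effective concentration to make them release sooner. The spacer-free recovery half-time is about six minutes after dim light, and yours should be longer, by an amount you must measure.

Run a single-pulse pilot and follow recovery at non-activating wavelengths. Measure contact area in the plasma membrane partner's channel, fit an exponential with a free plateau, and keep recording to see whether that level holds. Trigger later pulses by hand, only once baseline is regained. If that takes impractically long, use one pulse on each of three fresh dishes, because switching to a narrow tether would largely exclude Kv2.1.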